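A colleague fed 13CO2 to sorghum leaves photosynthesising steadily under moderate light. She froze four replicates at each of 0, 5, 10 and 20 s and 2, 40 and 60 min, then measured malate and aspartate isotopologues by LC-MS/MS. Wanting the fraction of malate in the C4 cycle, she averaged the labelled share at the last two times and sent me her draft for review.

Most people would start by reading off the plateau, as she did. By 40 min, however, label has probably also entered malate that plays no part in photosynthesis. Her number is therefore a ceiling, however level the curve looks.

I recommended using her earliest harvests. Aspartate is made from the same oxaloacetate and is almost wholly active, so it shows how far the fast pool has labelled. She should verify that its unlabelled percentage (m0) declines in one phase towards zero. She should then fit malate m0 (%) = a + b × aspartate m0 (%), keeping each 0–20 s leaf as a separate point, and report 100 − a with its confidence interval. An intercept of 85, for example, would mean that 15% is active. Later harvests must stay out because slower pools can bend the line.

This assumes that both active pools label at similar rates, and experience across labs is uneven. I asked her to show both estimates, since the correction could halve her figure or hardly move it.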